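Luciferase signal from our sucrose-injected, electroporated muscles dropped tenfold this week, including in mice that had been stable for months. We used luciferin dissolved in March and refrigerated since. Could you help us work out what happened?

Your luciferin has most likely degraded. It deteriorates in solution in the fridge, and some breakdown products inhibit luciferase. A simultaneous drop in mice that were stable for months points to the assay, so their expression is probably fine.

Make a fresh solution of D-luciferin potassium or sodium salt at 15 mg/mL in calcium- and magnesium-free PBS, filter it, and give 150 mg/kg by your usual route. Image three or four previously stable mice every five minutes for about half an hour to catch the peak. If the signal returns, you have your answer. You can also compare old and fresh solutions on luciferase-expressing cells in a few minutes.

Should the signal stay low, check the imager, especially as the fall was abrupt. Compare exposure, binning, aperture and emission filter with an earlier file, and use radiance instead of raw counts. A stable light standard will show whether the camera needs service. Then ask whether the dose, injector, imaging delay or stage temperature changed this week. Missed intraperitoneal injections usually affect individual mice, so they fit less well.

From now on, freeze single-use aliquots in the dark, preferably at −80 °C. Repeat this week's measurements instead of applying a correction factor, and look over the preceding weeks for a downward drift that could be mistaken for declining expression.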